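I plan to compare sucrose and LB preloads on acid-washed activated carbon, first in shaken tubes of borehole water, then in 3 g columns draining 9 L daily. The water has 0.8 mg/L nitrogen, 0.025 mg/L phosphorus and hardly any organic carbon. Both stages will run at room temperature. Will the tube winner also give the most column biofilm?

Best answer: Only one stage gets restocked, and microbes missing an essential can seem inactive amid food. Erwinia in yeast paste repels fly larvae on nutrient agar but not plain agar, probably because it needs fresh nutrients.

Your tubes are the plain agar. Sucrose should stall there, falsely crowning LB, which includes minerals.

For columns, count everything the water delivers. Eight days give you about 19 mg nitrogen and 0.6 mg phosphorus per gram, exceeding the roughly 1.2 and 0.26 mg that 24 mg sucrose needs. The sugar stays bound meanwhile, so expect it to win severalfold. Load that amount per gram, keep sucrose in the column comparison whatever the tubes say, and count near day eight, since the advantage is temporary.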